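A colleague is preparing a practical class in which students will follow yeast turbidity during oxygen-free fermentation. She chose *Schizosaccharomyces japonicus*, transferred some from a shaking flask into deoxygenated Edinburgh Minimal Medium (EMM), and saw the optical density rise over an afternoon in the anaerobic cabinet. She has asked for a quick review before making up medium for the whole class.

That rise could reflect lipids carried over from air. Although this yeast needs no added sterols and can reach near-aerobic rates in anoxic EMM at 37 °C, outcomes vary between laboratories for unknown reasons. She should grow an anaerobic EMM preculture to the end of exponential phase, reinoculate, and measure that second culture at the class temperature. Alongside it, she should run aerobic EMM and anaerobic yeast extract with supplements (YES). If only those controls grow, the class should use YES or buffered, supplemented yeast nitrogen base, both tested alternatives.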